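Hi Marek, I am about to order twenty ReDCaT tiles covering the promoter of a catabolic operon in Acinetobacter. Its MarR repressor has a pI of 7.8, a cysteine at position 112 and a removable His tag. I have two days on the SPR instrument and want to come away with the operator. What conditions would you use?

Choose them so that the protein stays one size. SPR reports mass, and when binders can bond to each other, bulky assemblies on the wrong DNA may drown out the signal you want.

Residue 112 makes that possible. A lone cysteine per monomer can cause an oxidized MarR repressor to respond strongly on every tile, probably through disulfides between dimers. You could spend both days collecting twenty positives and no operator.

Standard HBS-EP+ has no reductant, so add fresh 1 mM DTT before your first injection, to the dilution buffer as well as the running buffer. Don't depend on reductant left over from purification. Screen at 10, 100 and 1,000 nM beside an unrelated probe. If the tiles all respond alike, use day two to repeat with pre-reduced protein, before trying dilution, salt or competitor.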